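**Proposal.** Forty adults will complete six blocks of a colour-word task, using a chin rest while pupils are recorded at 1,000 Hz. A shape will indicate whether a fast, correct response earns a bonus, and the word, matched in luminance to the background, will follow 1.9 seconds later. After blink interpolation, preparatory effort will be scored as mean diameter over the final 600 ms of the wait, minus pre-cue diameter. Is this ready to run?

**Review.** My one reservation is that the score depends on how far a slow response has got by a deadline that participants can anticipate. Any response that accumulates gradually will show little of a last-minute input in its average, although its trajectory may already have turned sharply.

People seem to hold effort back until it is needed, so bonus and ordinary trials may only be starting to diverge during your 600 ms. The distant baseline probably adds variability from drift and from the response to the shape. You risk reporting that bonuses leave preparation unchanged when they increase it.

The task can stay as it is, but please make dilation slope the primary outcome, because it can detect a reward effect that mean diameter misses altogether. Fit a least-squares line to each participant's condition averages from approximately −700 to +300 ms relative to the word. No baseline subtraction is needed. Retain diameter as a secondary outcome, and state in advance that the slope window will begin at the final upturn of the all-condition average, identified before any comparison.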